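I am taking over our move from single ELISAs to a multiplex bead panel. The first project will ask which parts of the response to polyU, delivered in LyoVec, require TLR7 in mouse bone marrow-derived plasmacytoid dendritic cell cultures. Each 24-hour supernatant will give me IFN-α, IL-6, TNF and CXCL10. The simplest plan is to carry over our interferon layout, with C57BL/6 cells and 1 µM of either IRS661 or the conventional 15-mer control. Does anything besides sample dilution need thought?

Yes, because a control that suits one analyte doesn't automatically suit four. At 1 µM the 15-mer does little to polyU-driven IFN-α, so it is acceptable in the old layout. However, it boosts polyU-driven IL-6 and is a strong IL-6 stimulus in its own right. It also induces IFN-α without agonist, including when LyoVec is the only other addition. Beads will detect that cytokine just as an ELISA would, and I could mistake an inflated reference for inhibition by IRS661. I can't say what it does to TNF or CXCL10.

Here is my order of work.

1. I'll get a fully phosphorothioated scramble of IRS661 and match it to the inhibitor mole for mole. It doesn't disturb IL-6 or IFN-α at 1 µM in 129S7 cultures given virus. With my strain, with polyU or with no agonist, it is still just a candidate.
2. I'll cross vehicle, 15-mer and scramble with the presence or absence of polyU, at our 1 µM working dose. Every well gets LyoVec, so the agonist-free wells show what oligo and carrier do together.
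3. I'll run the entire panel at 24 hours on replicate cultures. Saving beads by checking interferon alone would defeat the purpose.
4. I'll compare each oligo with its matching vehicle wells, analyte by analyte. A fall counts against it as much as a rise does.
5. If the scramble raises anything, I'll drop it. If it lowers anything, I can drop it or try again with both it and IRS661 at a reduced concentration.
6. If I need another, I'll put two fresh scrambles through this screen, avoiding the inhibitor's 5′ inhibitory motif, CpGs and guanine runs. That design advice is unproven and cannot stand in for testing.

The full project will use whichever control tracks vehicle on all four analytes, both with and without polyU.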